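It is easy to call a citrus shoot susceptible when its stem contains DNA from the greening bacterium. On an infected rootstock, though, that DNA probably comes from bacteria carried up across the graft, alive or dead. The shoot's leaves may never become positive.

It is just as easy to call a bright worm neuron rich in surface receptor when the stain binds only from outside. But the stain is swallowed along with the receptor, and probably shines largely from within. Both assays keep reporting material after it has changed address.

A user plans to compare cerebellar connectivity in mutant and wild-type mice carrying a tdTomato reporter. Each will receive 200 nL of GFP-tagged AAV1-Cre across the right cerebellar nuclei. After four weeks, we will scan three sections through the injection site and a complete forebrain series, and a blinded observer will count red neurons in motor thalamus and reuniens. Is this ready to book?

The counts will be credited to one source, although the agent producing them can move and its effect is indelible. Under those conditions, other sources get included unnoticed. Virus can leave the site as bacteria leave the rootstock, and the reporter, like the swallowed stain, shines regardless of the route taken. Reuniens counts could be inflated, and unequal spread could masquerade as a genotype effect.

Please revise before booking. AAV1-Cre can directly infect parabrachial neurons, which project to reuniens, even when those three sections look perfect. The likely path is the superior cerebellar peduncle. Use smaller, dorsal injections and add sections through the entire right parabrachial nucleus. We will image them with the core and ventrolateral thalamus at fixed settings, taking core-level nuclear GFP as a rough sign of direct infection. Exclude substantial cases while still blinded, and check whether reuniens counts track trace infection in the rest. Describe those counts as cerebellar only after independent confirmation, such as retrograde tracing.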